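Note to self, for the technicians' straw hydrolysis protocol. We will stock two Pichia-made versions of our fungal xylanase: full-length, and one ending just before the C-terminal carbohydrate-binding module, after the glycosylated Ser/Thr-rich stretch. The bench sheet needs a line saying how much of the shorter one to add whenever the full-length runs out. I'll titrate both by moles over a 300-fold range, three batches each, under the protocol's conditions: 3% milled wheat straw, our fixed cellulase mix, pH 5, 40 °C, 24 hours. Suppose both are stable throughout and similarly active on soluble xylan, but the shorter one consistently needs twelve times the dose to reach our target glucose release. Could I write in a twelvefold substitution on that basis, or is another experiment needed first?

A twelvefold penalty on straw with similar activity on soluble xylan makes sense for losing a binding module, since the catalytic domain is no longer held near an insoluble substrate. Stability rules out decay, three batches make a bad preparation unlikely, and a 300-fold titration should show whether I'm reading the target on a rising curve or an uninformative plateau.

The shorter enzyme still carries the Ser/Thr stretch, which Pichia will mannosylate. That stretch could itself stick to cellulose or lignin, so twelvefold may not be the pure contribution of binding. But I'm stocking this exact construct, and whatever its linker does is already in the number.

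Adding twelve times as much protein could also coat lignin and spare the cellulases, or compete with them for surface. Glucose is an indirect readout of xylanase action, so either would complicate a mechanistic claim. Yet glucose release with this cellulase mix on this straw is precisely what the technicians need, and I will have measured it at the dose they will use.

The larger addition also brings more storage buffer and any residual Pichia material. Could that supply the apparent glucose? Ordinary carryover should be small beside the sugar released from 30 g/L straw, and any effect on the hydrolysis is again included in the titration and consistent across batches. The ratio might change with another feedstock, loading or incubation time, but the sheet fixes all of those.

I'm confident the substitution holds for this protocol, and no further experiment is needed. The line will read: "If full-length xylanase is unavailable, use the shorter version at twelve times the molar dose, keeping all other conditions the same."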